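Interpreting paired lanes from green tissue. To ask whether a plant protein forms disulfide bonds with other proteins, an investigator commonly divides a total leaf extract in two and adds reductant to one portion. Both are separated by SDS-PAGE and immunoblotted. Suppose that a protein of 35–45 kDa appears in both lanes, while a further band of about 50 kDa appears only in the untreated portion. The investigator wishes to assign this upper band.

Although disappearance on reduction suggests a disulfide-linked partner, background can behave in the same way. The abundant Rubisco large subunit (RbcL) migrates here and may attract more nonspecific antibody signal when reductant is omitted. How widely this occurs is not established. Compare the band with a total protein stain, and regard a match to RbcL as background until tested. The best test is an unreduced knockout extract, in which an off-target band persists. Failing that, use preimmune serum or deplete Rubisco. A true complex can comigrate with RbcL, so position alone cannot settle the assignment.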